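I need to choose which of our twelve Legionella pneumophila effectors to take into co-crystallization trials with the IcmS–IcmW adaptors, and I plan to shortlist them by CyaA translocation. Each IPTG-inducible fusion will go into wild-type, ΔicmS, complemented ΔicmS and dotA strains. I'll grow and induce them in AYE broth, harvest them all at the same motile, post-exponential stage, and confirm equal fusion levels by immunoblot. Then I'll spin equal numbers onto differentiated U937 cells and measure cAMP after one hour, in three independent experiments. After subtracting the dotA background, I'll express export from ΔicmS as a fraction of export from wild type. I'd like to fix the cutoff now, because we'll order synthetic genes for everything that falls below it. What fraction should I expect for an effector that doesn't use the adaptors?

A ratio of one would be the natural expectation if deleting icmS only took away a chaperone for certain cargo. But IcmS and IcmW also sit on the tail of DotL, the coupling protein that feeds effectors into the transporter. Without them, that complex may be less stable, particularly as cultures leave exponential growth, which is when you harvest. So an effector that never touches the adaptors could still be exported less well. Pulling the other way, it may face less competition once the adaptor-dependent effectors stop arriving. I think a partial reduction is more likely, but I can't tell you its size.

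Your controls deal with other problems. The immunoblot rules out a shortage of fusion protein, matched harvesting takes care of growth stage, and spinning down equal numbers should even out contact with the U937 cells. One hour is also too short for the mutant's replication defect to matter. However, complementation restores both cargo binding and the coupling complex, so it can't separate them. Subtracting dotA removes the background without correcting for a weakened transporter, and three experiments would simply reproduce the bias.

That matters for your order. Suppose the mutant exported everything at 40% of the normal rate. A cutoff of one half would then have you buying all twelve genes, even if none of the proteins bound IcmS–IcmW.

So I would fix the rule now and let the experiment supply the number. Run CyaA fusions of RalF, whose export is largely independent of the adaptors, and SdeA, which depends strongly on them, through the same strains in every experiment. RalF's mutant to wild-type ratio is your working estimate for an effector that doesn't use the adaptors, and SdeA shows whether the assay separates the two classes. Keep the cAMP signals in the proportional range, since a saturated RalF reading would hide a general defect.

Then order genes for the effectors whose ratio is below half of RalF's in all three experiments. That margin is a practical choice, but I'm fairly confident it will give you better crystallization candidates than any fixed fraction of wild type.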